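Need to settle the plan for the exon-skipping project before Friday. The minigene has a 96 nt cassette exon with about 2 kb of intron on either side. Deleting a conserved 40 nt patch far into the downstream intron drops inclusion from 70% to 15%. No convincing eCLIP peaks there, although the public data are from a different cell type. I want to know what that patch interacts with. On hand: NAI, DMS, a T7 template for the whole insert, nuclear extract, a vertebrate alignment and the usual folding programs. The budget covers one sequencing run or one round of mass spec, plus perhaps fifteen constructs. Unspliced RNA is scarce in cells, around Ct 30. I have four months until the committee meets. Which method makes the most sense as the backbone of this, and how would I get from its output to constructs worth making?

I'd build this around compensatory mutagenesis, with candidates from both sequence analysis and in vitro SHAPE-MaP with your NAI. A conserved, distant intronic patch is a good candidate for long-range pairing, and the T7 transcript avoids your scarce pre-mRNA.

Before Friday, search the insert for conserved complements with IntaRNA or RNAduplex and your alignment. Then probe wild type, the deletion, and wild type with an antisense oligo covering the patch, in duplicate with untreated controls. Use roughly 50 to 100 mM NAI and aim for 5,000 reads per nucleotide, all in one run. A complement that becomes more reactive under both perturbations is a strong candidate. No change doesn't exclude one, because transient or protein-dependent pairings may be absent from refolded RNA.

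SHAPE restraints can hide such pairings even in suboptimal structures, so fold both with and without them. Set no pairing distance limit, since the usual windows could exclude the partner. Rank shared, SHAPE-only and sequence-only candidates separately by pairing probability and conservation. Keep conserved complements even if they are reactive, paired locally or missing from both folds, and let the minigene decide.

For the best candidate in each class, make a patch mutant breaking four to six pairs, a partner mutant, and the compensatory double, avoiding splice sites and branch points. Both singles should lower inclusion and the double should at least partly restore it. That takes at most nine constructs, leaving six for an independent rescue and follow-up. Allow six weeks for probing and six for the minigenes.

The eCLIP data don't exclude a protein, so check before spending the run. If no plausible complement emerges and the patch gives a sequence-specific gel shift in nuclear extract, choose pulldown and mass spec instead, comparing wild-type and mutant baits, then test hits by knockdown.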